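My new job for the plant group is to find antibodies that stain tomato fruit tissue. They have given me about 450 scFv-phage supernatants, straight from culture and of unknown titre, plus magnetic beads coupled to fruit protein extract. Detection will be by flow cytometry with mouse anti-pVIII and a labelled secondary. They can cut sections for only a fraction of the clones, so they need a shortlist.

One threshold has to serve cultures with very different yields. My instinct is to wash before staining, but anti-pVIII will also label phage that merely cling to the beads, and I could end up shortlisting the best producers.

So I will leave the free phage in. After incubating 100 µL of supernatant with 40 µL of beads overnight at 4°C, I will pipette anti-pVIII directly into each well to 1 µg/mL. An hour of shaking at room temperature comes next, followed by the first spin, one PBS wash and secondary at about 4 µg/mL. Competition for antibody sounds harmful, yet it probably deprives the stray phage of label while leaving binders bright enough to find.

This rests on one system, and fruit extract may behave differently. I will first compare both wash orders using phage lacking scFv at 10^8 to 10^10/mL, plus a known binder if we have one, and adopt whichever background is flatter and tighter. Clones at twice the control average or more will be provisional hits for titring, sequencing and staining sections.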